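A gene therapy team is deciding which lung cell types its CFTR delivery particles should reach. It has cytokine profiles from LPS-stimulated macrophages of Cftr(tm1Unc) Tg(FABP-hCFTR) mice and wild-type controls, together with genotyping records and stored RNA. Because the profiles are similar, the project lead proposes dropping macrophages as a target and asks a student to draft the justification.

**1. Do these profiles justify dropping macrophages?**

No. The argument assumes the mutant cells lack CFTR, but this strain's macrophages express the human transgene intended to protect the intestine. They probably already express the very gene the team hopes to deliver. Any resulting bias would favor overlooking a useful target.

**2. How can the student check that assumption?**

Genotypes cannot show expression. The student should treat the stored RNA with DNase and run RT-qPCR for human CFTR and the disrupted part of mouse Cftr. Controls are wild-type macrophages, human epithelial cells expressing CFTR, and reactions lacking reverse transcriptase. Fresh lysates should be tested with an antibody that binds both species. Finding human CFTR would establish expression, while functional rescue would remain unproven.

**3. What evidence should guide the targeting decision?**

The team needs new profiles from donors without the transgene, such as Cftr-null mice compared with wild-type littermates, with macrophage deficiency verified by those same assays. More gut-corrected animals cannot substitute. Macrophages should remain candidates until that work is done.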